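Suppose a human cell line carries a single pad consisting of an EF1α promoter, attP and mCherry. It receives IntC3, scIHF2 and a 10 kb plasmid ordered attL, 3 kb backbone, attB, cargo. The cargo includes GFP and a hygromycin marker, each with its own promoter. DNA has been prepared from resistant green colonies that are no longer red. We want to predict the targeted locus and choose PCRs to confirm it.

Write each site as two arms around a core O, so attP is POP′, attB is BOB′ and attL is BOP′. A crossover swaps right arms and inserts the entire participating circle. Three products follow.

1. Entry at attL gives POP′ + BOP′, hence EF1α, attP, backbone, attB, cargo, attL, mCherry.
2. Entry at attB gives POB′ (attR) + BOP′, hence EF1α, attR, cargo, attL, backbone, attL, mCherry.
3. Backbone excision followed by insertion gives EF1α, attR, cargo, attL, mCherry.

Phage biology points to the last two, but IntC3 preferentially yields the first, which has no attR for a conventional screen to find.

The primer pairs follow from the neighbors. Product 1 gives short EF1α–backbone and cargo–mCherry amplicons. Product 2 gives EF1α–cargo and backbone–mCherry, while product 3 gives EF1α–cargo and cargo–mCherry. Run all four reactions. Then subclone, sequence both junctions, verify internal order by PCR and count copies with a Southern fragment reaching the flank.

Evidence for the preference is sparse, so estimate it locally. If a route has frequency p among recovered integrants, n independent clones all share it with probability pⁿ. When yours all agree, the one-sided 95% lower bound is therefore 0.05^(1/n).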